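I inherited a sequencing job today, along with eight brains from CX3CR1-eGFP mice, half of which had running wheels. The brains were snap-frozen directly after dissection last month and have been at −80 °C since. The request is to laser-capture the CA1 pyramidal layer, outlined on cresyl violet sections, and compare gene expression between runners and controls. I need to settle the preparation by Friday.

A hasty verdict would reject these brains for having been frozen without sucrose. That matters when cells must be found by soluble eGFP, which usually looks faint after plain freezing. Sucrose perfusion and overnight immersion then preserve visibility without the RNA cost of fixation.

My target, however, is a whole layer identified by cresyl violet, so the reporter plays no part in finding it. Fresh-frozen material is right for this. I will section, stain briefly under RNase-free conditions, dehydrate and capture as usual, checking RNA integrity on the leftover tissue.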